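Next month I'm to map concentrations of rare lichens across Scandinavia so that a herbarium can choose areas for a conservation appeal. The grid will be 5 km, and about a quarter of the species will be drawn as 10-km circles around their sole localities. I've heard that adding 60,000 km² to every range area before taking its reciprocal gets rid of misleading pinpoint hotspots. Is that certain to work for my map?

No, it isn't. That number comes from experience with how worldwide ant maps look, using 30-km circles, and its fit to regional lichen data with smaller circles is unknown.

The arithmetic tells me what to watch for. Under 1/A, my 314-km² circles each count about 32 times as much per cell as a lichen covering 10,000 km², so they could well dominate. Adding 60,000 makes those two weights nearly equal, which could erase the very rarity that the appeal is about.

I'll first draw the top 10% of land under plain 1/A on an equal-area grid and compare it with record density and known endemic areas. If pinpoints are scarce, that map stands. If lichenologists have combed the surrounding land without finding those species, I'll add little or nothing.

If I find many pinpoints on lone collecting sites in unvisited terrain, 1/(A + c) is the first thing to try. I'll compare c = 15,000, 60,000 and 120,000 km², go lower if all three wash out known centers, and give the herbarium a version in which the pinpoints recede and those centers survive.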